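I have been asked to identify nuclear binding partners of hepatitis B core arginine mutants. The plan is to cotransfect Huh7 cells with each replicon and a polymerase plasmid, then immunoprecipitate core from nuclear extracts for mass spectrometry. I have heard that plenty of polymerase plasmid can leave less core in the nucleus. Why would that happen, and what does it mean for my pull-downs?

The cause has not been settled. Polymerase might retain core in the cytoplasm, or renewed DNA synthesis might alter capsid maturation and therefore transport. My design needs only the reported observation that, in these cells, excess helper weakens nuclear accumulation relative to a low dose. Chasing the best replication rescue could cost me the nuclear bait I need.

I will begin with under one-fifth as much helper as replicon by mass, say 1 µg per 10 µg, as a practical first choice. Before scaling up, I will transfect a known nuclear mutant and wild type with and without it, replacing omitted helper with empty vector. I will score coded coverslips at one time with one antibody, and confirm comparable core by Western blot. If either nuclear share falls, I will reduce the helper.

Wild-type core can be nuclear too, so it needs its own baseline and cannot be my blank. Cells lacking core will serve for that. Every mutant will then get two pull-downs, one at the checked dose and one without added polymerase.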